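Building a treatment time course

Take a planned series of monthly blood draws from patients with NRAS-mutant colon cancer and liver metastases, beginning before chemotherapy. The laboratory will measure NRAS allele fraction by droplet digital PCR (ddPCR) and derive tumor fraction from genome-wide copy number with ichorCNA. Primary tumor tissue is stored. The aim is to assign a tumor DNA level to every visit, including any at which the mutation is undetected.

Most analysts would first give each negative visit a value between zero and the ddPCR detection limit. In RAS/BRAF-mutant colorectal cancer involving the liver, this badly underpredicts some ichorCNA scores, which exceed 5% despite negative ddPCR. The excess is thought to be tumor DNA, although background could account for it, particularly near 5%.

The essential step is to measure the laboratory's floor. At low burden, ichorCNA settles near 5% in some plasma datasets, whereas in many it drops under 3% or to zero with tumor DNA still present. Run a few healthy samples withheld from the reference panel. Add known low-burden patient samples, since the healthy ones may understate the floor. Graph scores against positive ddPCR fractions and examine fractions under about 5% on their own. Report any plateau as unquantifiable, set no 5% floor if the decline continues, and never label zero tumor-free.

Investigate negatives well above the floor at baseline as well as during treatment. Compute exp(−300 × nanograms assayed × expected allele fraction), the chance of sampling no mutant copies, and rerun with more DNA if it is appreciable. Then test the plasma for the primary tumor's copy number pattern or a second mutation. A match supports a ddPCR miss. Without one, the visit remains unresolved, however many programs agree on the same reads.

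Where estimates beneath a plateau are needed, train a random forest to predict ddPCR allele fraction. Supply 11 fragment-length mixture weights, two chromosome-arm aneuploidy summaries, and two principal components of GC-corrected short-to-long fragment ratios (100–150 bp over 151–220 bp) in 5 Mb bins. It follows low values roughly, but better than a plateaued ichorCNA. Validate by holding out entire patients and assessing the low range separately. Plot its predictions as allele fractions, which are about half the tumor fraction for diploid heterozygous mutations.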